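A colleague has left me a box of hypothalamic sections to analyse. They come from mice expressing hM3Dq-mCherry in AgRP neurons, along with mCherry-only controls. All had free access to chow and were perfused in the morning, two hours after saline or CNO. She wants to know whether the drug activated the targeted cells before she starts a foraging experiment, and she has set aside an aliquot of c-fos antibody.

The marker that reports activation in AgRP neurons depends on which G protein the receptor uses. A Gs-coupled DREADD can phosphorylate CREB and sustain feeding without detectably inducing c-fos, so with that receptor I would base validation on phosphorylated CREB. These mice carry hM3Dq, which couples to Gq. It depolarizes AgRP neurons and induces c-fos, so her antibody is the right one. Switching to phosphorylated CREB could actually hide the response.

The collection conditions also suit the usual count. Two hours allows c-fos protein to accumulate, and fed mice sampled in the morning should have a low baseline.

I will stain matched arcuate levels for c-fos and mCherry in one batch, then count with the treatment labels covered. For each animal, I will divide double-positive cells by all mCherry-positive cells and multiply by 100. I will compare groups using mice as the replicates and report confidence intervals. If the receptor works, hM3Dq mice given CNO should exceed both the saline and mCherry-only controls by tens of percentage points.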